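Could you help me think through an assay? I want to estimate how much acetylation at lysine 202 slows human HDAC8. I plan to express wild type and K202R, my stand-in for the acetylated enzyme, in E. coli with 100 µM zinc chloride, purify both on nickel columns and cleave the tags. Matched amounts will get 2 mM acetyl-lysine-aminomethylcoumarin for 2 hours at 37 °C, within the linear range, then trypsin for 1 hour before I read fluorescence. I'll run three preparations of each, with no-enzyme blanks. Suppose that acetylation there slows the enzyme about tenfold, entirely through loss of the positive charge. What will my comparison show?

The comparison depends on whether the substitution reproduces what acetylation does. Lysine has a side-chain pKa of roughly 10.5 and arginine roughly 12.5 or more, so both are normally almost fully charged near pH 8, whereas acetyl-lysine is neutral. K202R therefore mimics the unacetylated state. Wild type from E. coli should also be largely unacetylated at this position, so both enzymes retain the charge whose loss is supposed to cause the slowing.

Substrate depletion could compress a real difference, but the reaction is within its linear range. As a rough illustration, wild type releasing 50 µM product would use only 2.5% of the substrate. Acetylated enzyme would release about 5 µM, while K202R would release nearer 50 µM.

Arginine's greater bulk and different hydrogen bonding could disturb the nearby active site and lower activity, perhaps substantially. That would reflect the substitution itself and would say nothing about charge loss.

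The likeliest result is K202R activity near wild type, missing the tenfold effect. K202Q is the appropriate neutral stand-in and should be roughly tenfold slower if charge alone matters, with K202R kept as the charge-preserving control. Because glutamine is shorter than acetyl-lysine, the most direct estimate would come from installing acetyl-lysine at 202 by amber suppression and confirming it by mass spectrometry.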